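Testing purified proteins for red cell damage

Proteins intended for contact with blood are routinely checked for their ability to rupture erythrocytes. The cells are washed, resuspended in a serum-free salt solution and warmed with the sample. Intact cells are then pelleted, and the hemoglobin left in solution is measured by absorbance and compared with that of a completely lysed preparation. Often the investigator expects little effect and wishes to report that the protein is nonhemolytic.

The natural first move is to subtract a buffer-only control. However, washed cells can lyse appreciably without protein, and the sample itself may prevent that loss. The subtraction then removes too much, so equality with buffer cannot prove inactivity.

Instead, set zero with an inert protein, usually equimolar bovine serum albumin in the same buffer, adding a mass match when sizes differ greatly. Percent hemolysis is 100 × (A_sample − A_albumin) / (A_complete − A_albumin). Present buffer alone separately, since its distance from albumin shows how much the choice matters.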